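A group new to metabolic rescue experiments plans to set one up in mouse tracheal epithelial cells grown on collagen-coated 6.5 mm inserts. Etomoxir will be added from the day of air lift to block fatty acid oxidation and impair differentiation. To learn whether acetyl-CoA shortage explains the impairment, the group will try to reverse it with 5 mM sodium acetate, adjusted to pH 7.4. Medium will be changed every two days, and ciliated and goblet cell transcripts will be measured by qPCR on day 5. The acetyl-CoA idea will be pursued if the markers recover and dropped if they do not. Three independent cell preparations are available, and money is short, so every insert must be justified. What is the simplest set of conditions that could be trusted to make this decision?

My starting point is vehicle, etomoxir, and etomoxir plus acetate, but that assumes acetate does nothing except replace missing acetyl-CoA. What else could five days of it do?

The pH is already adjusted. The salt adds about 2 × 5 = 10 mOsm to a medium of roughly 300, so I wouldn't spend inserts on sodium chloride. Feeding every two days makes exhaustion unlikely.

Acetate itself is harder to dismiss. It feeds histone acetylation and lipid synthesis and activates short-chain fatty acid receptors, so it could shift differentiation in uninhibited cells. If it raises the markers, I could mistake an independent boost for rescue. If it lowers them, it could hide a real rescue and make me drop a correct idea. Only acetate alone would expose either.

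Etomoxir could also mislead me. At high concentrations it inhibits complex I and ties up the free CoA that acetate needs, so rescue might fail regardless of the hypothesis. That calls for a low dose rather than more inserts.

Is day 5 too early? Foxj1 should be rising by then, although goblet transcripts may be scarce. The vehicle and etomoxir inserts will show which markers have a deficit to rescue.

I would therefore run vehicle, acetate alone, etomoxir alone, and both together, with matched solvent and one insert per condition per preparation, making 4 × 3 = 12 inserts. My one precaution is to keep etomoxir in the low micromolar range.

Comparing log expression within each preparation, I would pursue the idea if acetate consistently shrinks the etomoxir deficit by lifting inhibited cells more than controls. I would drop it if a clear deficit persists undiminished, unless acetate alone suppresses the markers, which would leave it untested. I can't predict rescue, but I'm fairly confident these twelve inserts would reveal a large one.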